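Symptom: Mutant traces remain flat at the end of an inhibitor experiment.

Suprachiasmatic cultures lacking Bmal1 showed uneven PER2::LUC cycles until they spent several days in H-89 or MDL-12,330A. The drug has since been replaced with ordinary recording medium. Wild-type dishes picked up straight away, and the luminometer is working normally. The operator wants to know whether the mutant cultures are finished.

Wash them out a second time and continue recording. Such cultures commonly need two changes to restart, and neither a reversible drug nor recovered wild types guarantees that one will do.

Three to seven days after the first change, put all inserts, including controls, into new drug-free luciferin medium. Watch for recurring peaks over at least seven more days before discarding anything or testing viability. Extra rinses on the first day are an untested substitute. The advice rests on few observations and the best spacing is unknown, so log when each culture resumes.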